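A laboratory stress test, such as a mock interview, can be used to set volunteers brooding so that remedies can be tested. Repeated weeks later, it may no longer do so, possibly because the novelty has gone, although pulses still rise. What a challenge achieves at first need not be what it achieves once familiar.

**Exercise**

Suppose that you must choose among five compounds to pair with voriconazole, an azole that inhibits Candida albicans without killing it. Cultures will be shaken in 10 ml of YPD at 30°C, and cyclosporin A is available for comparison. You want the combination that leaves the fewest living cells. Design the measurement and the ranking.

**Solution**

Any ranking will let one stage of a treatment speak for the whole of it. Where responses wane with exposure, an early stage promises too much. The first day in drug resembles the first interview, and subsequent days the return visit, so an early winner could end up with the most survivors. The likeness is only one of pattern. A psychologist can avoid the problem by testing everyone once, whereas we need to know what continued exposure does.

With the related drug fluconazole, early killing does not predict lasting killing. Cyclosporin A and brefeldin A are equally good partners at 24 h, but only brefeldin keeps counts at the detection limit at 72 h. Suspect this with voriconazole, and check.

Inoculate at 10⁵ CFU/ml, including untreated and single-drug controls. Count washed cells on drug-free agar at 0, 24, 48 and 72 h. A rise from the lowest count that exceeds replicate variation indicates regrowth. Report first-day killing separately, and order the compounds by net log reduction at 72 h.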